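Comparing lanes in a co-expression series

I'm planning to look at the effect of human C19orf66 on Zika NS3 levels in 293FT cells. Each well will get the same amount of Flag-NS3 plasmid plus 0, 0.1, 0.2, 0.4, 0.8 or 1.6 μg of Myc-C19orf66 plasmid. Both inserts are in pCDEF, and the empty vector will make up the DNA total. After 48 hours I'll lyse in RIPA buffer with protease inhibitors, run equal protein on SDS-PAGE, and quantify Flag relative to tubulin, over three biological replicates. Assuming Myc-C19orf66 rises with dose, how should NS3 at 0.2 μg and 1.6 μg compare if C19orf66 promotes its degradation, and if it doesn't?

The amount of NS3 at 48 hours reflects the balance between its synthesis and its removal. Every well receives the same amount of NS3 plasmid, so if synthesis stays steady, faster removal leaves a weaker Flag band relative to tubulin. Going from 0.2 to 1.6 μg supplies eight times as much C19orf66 plasmid, although neither the protein nor its effect need rise eightfold.

One thing to consider is whether the added plasmid could lower NS3 by competing for transcription factors. That would be a real concern if total DNA or promoter copy number rose along the series. Here, both inserts are in pCDEF and empty pCDEF makes up the difference, so every well receives the same DNA mass and nearly the same number of promoters. The NS3 plasmid faces essentially the same competition at both doses. Transcription would have to be suppressed by some further effect of the C19orf66 insert or protein, and nothing in this setup gives a reason to predict that. The blot measures abundance, so assigning a mechanism to a decrease would be the job of a later turnover experiment, but this series is well matched for the comparison you want.

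Within each replicate, divide Flag by tubulin and express the result relative to the 0 μg lane, using exposures in the linear range. The intermediate doses will show whether there is a consistent trend or an early plateau.

If C19orf66 promotes degradation, NS3 should be lower at 1.6 μg than at 0.2 μg, with the Flag band fading as the Myc band strengthens, unless the effect is already maximal at the low dose. If it doesn't, and it leaves synthesis alone, NS3 should be about the same at both doses and close to the 0 μg control.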